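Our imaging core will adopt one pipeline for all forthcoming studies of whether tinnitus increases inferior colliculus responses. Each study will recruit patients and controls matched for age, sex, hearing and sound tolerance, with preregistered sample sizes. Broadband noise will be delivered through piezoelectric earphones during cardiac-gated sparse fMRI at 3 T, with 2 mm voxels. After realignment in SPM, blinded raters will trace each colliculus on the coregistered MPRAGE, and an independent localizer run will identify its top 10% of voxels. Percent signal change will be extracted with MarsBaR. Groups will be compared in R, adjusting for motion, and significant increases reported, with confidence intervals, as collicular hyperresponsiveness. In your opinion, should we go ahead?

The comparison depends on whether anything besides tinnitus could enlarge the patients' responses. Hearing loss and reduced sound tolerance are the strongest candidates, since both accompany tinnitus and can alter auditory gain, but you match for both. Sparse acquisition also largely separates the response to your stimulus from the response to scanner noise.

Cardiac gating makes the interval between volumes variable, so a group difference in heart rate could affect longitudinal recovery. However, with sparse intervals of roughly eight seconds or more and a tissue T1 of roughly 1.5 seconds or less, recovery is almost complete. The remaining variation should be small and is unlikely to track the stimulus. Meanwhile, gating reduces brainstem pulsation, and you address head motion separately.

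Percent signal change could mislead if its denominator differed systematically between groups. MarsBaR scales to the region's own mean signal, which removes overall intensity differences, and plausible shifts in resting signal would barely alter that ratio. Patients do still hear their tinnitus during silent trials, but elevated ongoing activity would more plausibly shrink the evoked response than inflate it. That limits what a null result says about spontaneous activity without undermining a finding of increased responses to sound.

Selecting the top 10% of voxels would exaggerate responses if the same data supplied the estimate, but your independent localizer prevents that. The localizer can only choose within the traced boundary, though, and in a nucleus of about 30 voxels it keeps about three. What shows that your result would be the same with a different boundary? Nothing yet does, since you are relying on outlining effects to cancel between groups.

Logic cannot settle whether they do. Experimental data indicate that they sometimes do not: patients' amplitudes can depend on the outline more than controls' do, so an increase found by hand tracing can vanish under a common template. The evidence is slim, and it establishes neither the cause nor which outline is better.

Before adopting the pipeline, add a template mask beside the traced one and preregister which is primary. Keep voxel selection and the model identical, report both estimates, and test the group-by-outline interaction. Call an increase hyperresponsiveness only when its direction and rough size hold with both masks, and label it method-dependent when they do not.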